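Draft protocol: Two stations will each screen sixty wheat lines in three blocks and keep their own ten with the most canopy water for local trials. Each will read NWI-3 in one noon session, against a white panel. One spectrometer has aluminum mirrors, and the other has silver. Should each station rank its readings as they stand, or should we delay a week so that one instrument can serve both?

Comments: Each dataset comes from its own apparatus, and replicates can't reveal a bias that they all carry. Different mirrors or gratings can indeed offset 970 nm indices after white referencing. Comparing absolute values between stations would therefore require simultaneous readings of shared canopies and correction to one scale.

To mislead, however, the offset must fall between the things compared. Here each line competes only with others read on the same instrument in the same session. Shifting all sixty values leaves the same ten on top, so waiting gains nothing.

1. Read each trial on schedule with its own spectrometer, white-referencing as usual.
2. Calculate line means, allowing for blocks.
3. Keep the ten lines with the most negative NWI-3 at each station.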